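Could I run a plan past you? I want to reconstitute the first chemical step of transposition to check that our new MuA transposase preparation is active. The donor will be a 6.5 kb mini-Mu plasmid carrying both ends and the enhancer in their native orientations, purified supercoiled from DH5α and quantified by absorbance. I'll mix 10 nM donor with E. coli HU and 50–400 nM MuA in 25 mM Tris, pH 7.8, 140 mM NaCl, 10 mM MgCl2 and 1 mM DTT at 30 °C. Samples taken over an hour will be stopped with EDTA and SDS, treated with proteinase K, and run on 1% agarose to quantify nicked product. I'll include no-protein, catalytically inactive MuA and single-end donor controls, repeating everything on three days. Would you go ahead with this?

The first chemical step of Mu transposition nicks one strand at each Mu end, converting a supercoiled donor into an open circle that migrates more slowly on agarose. This readout depends on a substrate that supports transpososome assembly and on a workup that releases the DNA afterwards.

Assembly normally requires correctly oriented left and right ends, the enhancer, HU and negative supercoiling. All are supplied here. Omitting IHF could matter with a poorly supercoiled donor, but plasmid isolated from DH5α should carry enough supercoiling to make it dispensable. MuB and ATP mainly promote target capture and strand transfer, so their absence should not prevent cleavage. Likewise, DMSO and glycerol are used to relax the assembly requirements for incomplete substrates, and this donor needs no such help.

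The reaction conditions also fit. Magnesium supports catalysis, while the salt, pH and temperature are suitable for MuA. With 10 nM donor, one tetramer per plasmid requires 40 nM protein, so the titration runs from just above that minimum to a tenfold excess. That leaves room for a partly active preparation or modest error in the absorbance measurement. The cleaved complex is very stable and restrains supercoils within the Mu domain, which could confuse the gel, but SDS and proteinase K will dismantle it.

The most plausible false positive is nicking by a contaminating nuclease, because any nick produces an open circle. The inactive mutant alone would not exclude this, since it comes from a separate purification. However, the single-end donor exposes the new preparation to DNA that should not support efficient assembly, so nonspecific nicking would show up there. The no-protein control accounts for open circles already present, and the time course will distinguish accumulating product from that background.

None of these risks is likely to undermine the test, and there is good reason to be confident that loss of supercoiled donor specific to the two-ended plasmid will reflect active MuA. Go ahead as planned.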